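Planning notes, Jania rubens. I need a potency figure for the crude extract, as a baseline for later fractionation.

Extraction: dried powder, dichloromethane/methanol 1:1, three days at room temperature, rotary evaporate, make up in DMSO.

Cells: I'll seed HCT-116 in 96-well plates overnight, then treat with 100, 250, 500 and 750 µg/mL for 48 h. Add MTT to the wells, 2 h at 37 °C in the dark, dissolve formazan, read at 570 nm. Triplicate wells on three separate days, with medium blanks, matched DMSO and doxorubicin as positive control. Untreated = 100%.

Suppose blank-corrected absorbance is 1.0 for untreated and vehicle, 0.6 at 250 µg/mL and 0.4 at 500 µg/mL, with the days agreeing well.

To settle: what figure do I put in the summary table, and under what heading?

Living cells reduce MTT to purple formazan, so absorbance reflects the number of cells multiplied by the reducing activity of each. After 48 h, a lower signal can come from killing, slower growth or depressed metabolism. All three count as activity when screening an extract.

Could the extract distort the reading enough to make the figure useless? Leftover pigment or direct reduction of MTT would add colour, making the extract look weaker, so neither would create the fall from 1.0 to 0.4. This solvent also leaves behind phycoerythrin, the red algal protein that absorbs strongly near 570 nm, and the chlorophyll it does extract absorbs only weakly there. A metabolic effect could make the signal differ from a cell count, but I need a repeatable baseline for fractions tested in the same assay, and this serves that purpose. Vehicle matches untreated, so DMSO is not responsible.

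The signal is 60% of control at 250 µg/mL and 40% at 500 µg/mL, so the 50% point is bracketed by measured doses. Interpolating on log concentration puts it halfway between them, at √(250 × 500), or about 354 µg/mL. With only four doses, two significant figures are plenty. For the final table, I'll calculate a value for each day and give the mean and SD, with n = 3 independent experiments.

**Heading:** IC50 (µg/mL), HCT-116, MTT assay, 48 h

**Entry:** Jania rubens crude dichloromethane/methanol extract, approximately 350

Doxorubicin goes in the row below. This is weak activity, since crude extracts are usually considered promising at a few tens of µg/mL or less. I'll test fractions under the same conditions, with the crude extract alongside, and look for IC50 values several times lower.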